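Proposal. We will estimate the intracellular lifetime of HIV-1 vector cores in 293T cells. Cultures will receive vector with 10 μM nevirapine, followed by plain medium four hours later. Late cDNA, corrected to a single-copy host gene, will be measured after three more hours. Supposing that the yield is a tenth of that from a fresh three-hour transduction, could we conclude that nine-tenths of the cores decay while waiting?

Review. Unequal DNA recovery might be the first objection, but the host gene correction deals with it.

My concern is the use of output shortly after an interruption as a census of survivors. That works only if everything still intact goes straight back to work. Anything merely slow to resume is counted as destroyed. Here, sound cores that haven't yet finished their cDNA would join the supposed nine-tenths, making the lifetime look too short.

A low yield is what I would predict anyway. Synthesis remains depressed after four hours of 10 μM nevirapine, giving a level or slowly climbing curve, with late products lagging most. Even a model that includes core decay overestimates recovery when it treats drug removal as instantaneous. The evidence is narrow, and retained drug, off-target effects and cellular responses all remain untested. Your result would establish reduced synthesis after the pulse, without saying why.

Please replace the endpoint with early and late cDNA measurements at washout, every hour and at a much later time. Run untreated and continuously treated cultures with matched medium changes, and use one untreated reference, because scaling each curve to its own maximum conceals incomplete recovery. Then vary washing and pulse length. A gain from extra washes would point to carryover, whereas a lasting deficit that grows with the pause would support the loss you propose to measure.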